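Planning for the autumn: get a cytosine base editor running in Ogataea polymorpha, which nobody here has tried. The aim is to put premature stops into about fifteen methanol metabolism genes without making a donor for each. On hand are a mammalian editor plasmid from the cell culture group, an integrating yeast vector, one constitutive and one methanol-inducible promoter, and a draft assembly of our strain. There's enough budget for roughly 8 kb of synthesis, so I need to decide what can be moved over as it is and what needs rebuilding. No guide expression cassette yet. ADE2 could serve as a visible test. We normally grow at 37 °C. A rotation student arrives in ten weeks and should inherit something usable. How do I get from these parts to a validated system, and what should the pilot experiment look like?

I'd move the editor's coding region over intact and build only the guide cassette. Human codons are a reasonable starting point, and 37 °C suits the enzyme. Confirm that it contains the deaminase, D10A nickase, UGI and NLS, then add your constitutive promoter and a yeast terminator. Methanol induction is awkward when you're disrupting methanol metabolism.

In weeks 1 to 4, clone the editor and synthesise a native tRNA promoter fusion with a Golden Gate spacer site, scaffold and poly-T terminator, under 1 kb altogether. Find guides placing glutamine, suitable arginine or antisense tryptophan targets at positions 4 to 8, counting the PAM as 21 to 23. Aim for two in each gene's first half, avoiding a G before the target C with APOBEC1, and verify them against your raw reads.

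In weeks 5 to 7, pilot three ADE2 guides and a no-guide control. Grow three integrants each, plating on low adenine after 0, 24 and 48 hours. Sequence eight red and four white colonies per guide, because indels also give red. I'd proceed at roughly 20% clean stops.

Spend the remaining weeks on one methanol gene, restreaking before genotyping because integrated editors keep working. If ADE2 fails, blot for Cas9. Absent protein justifies recoding (under 6 kb), while good expression points towards trying ribozyme-flanked guides. Genes lacking usable sites will need Cas9 indels.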